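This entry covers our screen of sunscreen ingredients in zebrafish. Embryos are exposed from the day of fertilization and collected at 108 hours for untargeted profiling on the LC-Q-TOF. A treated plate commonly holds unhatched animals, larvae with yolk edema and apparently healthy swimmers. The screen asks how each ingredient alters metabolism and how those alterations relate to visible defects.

A lone larva of this age can yield as many filtered features as ten on a sensitive instrument. Because equally exposed siblings can differ metabolically, pooling may sacrifice phenotype information for no gain.

1. Verify coverage with one, two and ten larvae, since other laboratories report mixed outcomes. Pool only for a clear loss of filtered features or needed metabolites.
2. Pick about three concentrations with 1–20% lethality. Weigh sublethal damage too, because survival can conceal widespread hatching failure.
3. Plate about 16 embryos per concentration in separate wells so each stays traceable. Include same-clutch vehicle controls to account for clutch differences.
4. **Score each survivor and freeze it alone.** This ties chemistry to morphology. Analyze 8–12 per condition, both affected and unaffected.
5. Freeze-dry, bead-mill in 500 µL of 80% isopropanol and centrifuge to clear debris. Initially inject 20 µL for reversed-phase and 4 µL for HILIC, using both polarities for breadth.
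6. Combine spare controls into a reference, diluted to one larva equivalent to match the samples. Run about five aliquots, blanks and a 50–200% dilution series per batch to support filtering.
7. Remove background by requiring a reference median at least 2.5 times the blank median. For reliability, require a positive dilution slope with R² above 0.64, reference relative standard deviation below 60%, and detection in at least 80% of dilution and biological samples. Losing over 90% of features is possible.
8. Divide by the batch reference median, then the same-clutch control median, to correct for batch and clutch.
9. Label phenotypes on principal component plots, including later components, because severe defects can dominate early ones. Separation shows association only.
10. Tally increased and decreased features by concentration. If increases drop while decreases climb alongside severe delay, interpret a lower concentration, because general toxicity may be responsible.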